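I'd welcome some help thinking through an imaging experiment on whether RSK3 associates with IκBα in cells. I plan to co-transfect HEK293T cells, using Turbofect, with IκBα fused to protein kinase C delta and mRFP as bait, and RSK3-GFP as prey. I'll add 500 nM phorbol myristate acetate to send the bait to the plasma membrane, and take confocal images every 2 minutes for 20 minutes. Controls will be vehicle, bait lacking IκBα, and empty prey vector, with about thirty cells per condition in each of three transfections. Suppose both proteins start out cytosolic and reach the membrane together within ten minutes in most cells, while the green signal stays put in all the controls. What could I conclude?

The logic of your assay is that phorbol ester pulls the PKCδ fusion to the membrane, and the prey follows only if something ties it to the bait. What matters is whether anything besides IκBα could explain that movement.

The fluorescent tags could conceivably stick to each other or create a binding surface. To explain your result, that attraction would have to redistribute a visible share of the prey. Yet bait lacking IκBα still carries PKCδ and mRFP and fails to recruit RSK3-GFP, while the complete bait fails to recruit GFP from the empty vector. GFP and mRFP also have little tendency to associate. An artefact needing both complete fusions is possible but unlikely, since tags more often obstruct an interaction than create one. Swapping them is not essential here.

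Phorbol ester also activates ERK–RSK signalling and can promote IκBα phosphorylation and degradation. If that stimulation sent RSK3 to the membrane by itself, you would see it with the bait lacking IκBα, provided that control receives the drug and its red signal moves normally. Substantial bait degradation would weaken recruitment, so it would not explain a positive result within ten minutes. Stimulation could still encourage the association, and shared cytosolic fluorescence beforehand does not show that the proteins were already bound.

You could conclude that RSK3 associates with IκBα in living HEK293T cells under these conditions, because its recruitment depends on IκBα being in the bait. That claim applies to overexpressed proteins in phorbol-treated cells and allows either direct binding or a shared complex. Showing direct contact would take purified proteins, and extending the claim to resting cells would take something like endogenous co-immunoprecipitation without stimulation.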